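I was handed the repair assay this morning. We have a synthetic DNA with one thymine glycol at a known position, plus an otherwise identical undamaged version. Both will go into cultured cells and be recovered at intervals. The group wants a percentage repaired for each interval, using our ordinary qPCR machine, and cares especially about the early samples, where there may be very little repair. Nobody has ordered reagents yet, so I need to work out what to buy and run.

My detection limit will depend on how much unrepaired DNA amplifies. My instinct is to stop the primer short and let the polymerase run into the lesion, but thymine glycol leaks. Several percent apparent repair could swamp those early samples.

So the key decision is to cover the lesion and finish one nucleotide beyond it. With damage at template position n, my primer ends opposite n−1, and its penultimate A faces the damage. This +1 placement actually suppresses copying more than stopping before or on the lesion. I can expect a gap of around five or six cycles, provided I buy non-proofreading Taq. A proofreader would leave about one, perhaps by trimming the primer.

The placement isn't established across sequences. I'll order −1 through +2, test them on both pure templates, and keep the biggest gap with efficient control amplification.

I also need to confirm that the undamaged complementary strand cannot amplify. A blocked 3′ end and no site for the other primer would handle that.

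Next I'll add touchdown, with ten cycles descending from 64 to 60 °C and thirty at 60 °C. If I need more separation, I can make the 3′ base a locked nucleic acid and accept slower amplification. Two locked bases would nearly kill the reaction. I'll titrate input from 1 attomole to 1 femtomole, because too little risks false positives and too much amplifies during touchdown.

Every sample needs a lesion-free reference amplicon on the same molecule, and the undamaged control gets processed alongside. I'll take ΔCt = Ct(test) − Ct(reference), then subtract the control's ΔCt to get ΔΔCt. Assuming near-perfect doubling, f = 2^(−ΔΔCt). Untreated damaged DNA supplies the background b, and I'll report 100 × (f − b)/(1 − b).

Before trusting this, I want known mixtures to resolve low repair levels and NTH1 knockdown to lower the signal. I'll match cell passages, since they can shift results by several cycles. My conclusions will apply to recovered synthetic DNA, and I won't extend them to chromatin.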